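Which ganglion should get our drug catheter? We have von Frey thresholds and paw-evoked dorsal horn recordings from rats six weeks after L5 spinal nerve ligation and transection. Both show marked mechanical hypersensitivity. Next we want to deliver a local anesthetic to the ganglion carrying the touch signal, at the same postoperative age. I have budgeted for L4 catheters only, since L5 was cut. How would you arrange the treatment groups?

Best answer: Establish which ganglia are connected to the paw before committing to L4. Severed L5 axons can detour around the tie, rejoin the sciatic nerve and reach the foot within three to four weeks. Your existing measurements cannot identify the route, so an incomplete L4 effect could look like poor drug delivery when L5 is still carrying input.

Use a few separate six-week rats prepared by your surgeon. Look beneath the ligature with a dissecting microscope, since the new strand is easily overlooked. Then record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic nerve and probing your paw test site. Work through most of the root.

If L5 stays unresponsive while L4 responds, your L4 drug and vehicle groups are reasonable. If paw stimulation activates L5, add L5 and combined L4/L5 groups with vehicle controls.

Reconnection alone does not prove that L5 drives withdrawal. Blocking L5 may also reduce spontaneous discharge that sensitizes the cord, so relief would not by itself identify the touch pathway.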